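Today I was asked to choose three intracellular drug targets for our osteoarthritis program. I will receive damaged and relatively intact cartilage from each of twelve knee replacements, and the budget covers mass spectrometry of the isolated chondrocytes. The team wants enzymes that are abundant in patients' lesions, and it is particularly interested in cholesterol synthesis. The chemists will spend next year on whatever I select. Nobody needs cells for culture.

My ranking is useful only if the abundances reflect the knee. Live chondrocytes can raise cholesterol synthesis enzymes severalfold during overnight isolation, so I could nominate a target that my own preparation induced. Pairing won't necessarily cancel this, because damaged and intact regions may react differently. Nor can I rely on haste and translation inhibitors, since signaling and protein breakdown would carry on.

I therefore need to fix the tissue before any enzyme touches it.

1. I'll put about 1.5 g of fresh fragments per sample into 0.1% paraformaldehyde for 2 hours at 4°C, then wash with PBS. The usual 4% might compromise recovery.
2. I'll use 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight with agitation, both at 37°C. Both go in high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.
3. I'll strain at 100 µm, spin at 300 × g for 5 minutes, wash thoroughly in PBS and snap-freeze for storage at −80°C.
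4. I'll lyse in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease. After reducing, alkylating and acidifying, I'll digest on S-Traps with trypsin (1:10 by weight, 2 hours, 47°C). Data-independent acquisition should give me about 7,000 proteins.

First, I'll split tissue from several knees and fix the halves either before or after digestion. Paired tests on log2 intensities, requiring a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05, will flag isolation-sensitive candidates. Early fixation should preserve BNIP3 and CDKN1C while keeping HMOX1, NOS2 and MMP3 low. Otherwise, I'll cut smaller pieces and fix sooner.

Then I'll rank enzymes by their within-patient increase in lesions, using only tissue fixed first. Since this preparation hasn't been verified against an undigested proteome, I'll stain intact sections for my three finalists before briefing the chemists.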